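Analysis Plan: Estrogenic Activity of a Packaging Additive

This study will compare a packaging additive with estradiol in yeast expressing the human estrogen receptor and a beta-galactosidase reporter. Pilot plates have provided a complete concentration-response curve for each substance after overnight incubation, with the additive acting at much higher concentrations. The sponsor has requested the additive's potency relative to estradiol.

A single overnight ratio could mistake an effect of incubation length for a property of the additive. As reporter accumulates, the slower agonist may keep gaining potency after the other settles. Whether this occurs here is unknown, so we will fit full curves at three times and test whether log(EC50_estradiol/EC50_additive) changes with time, using independent runs. We will also compare onset through early reporter transcription at each substance's overnight EC80. A stable ratio will be reported for that window only. Otherwise, every ratio will carry its time.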